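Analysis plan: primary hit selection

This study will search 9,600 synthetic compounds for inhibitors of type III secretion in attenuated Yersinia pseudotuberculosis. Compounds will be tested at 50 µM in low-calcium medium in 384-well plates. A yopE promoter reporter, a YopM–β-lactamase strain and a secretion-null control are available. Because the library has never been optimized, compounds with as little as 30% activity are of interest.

Screening by reporter and checking secretion only on hits would be customary. However, the reporter depends on feedback that seems to require roughly 70% inhibition, so 30–50% inhibitors could be missed even with relaxed cutoffs. We will instead measure secreted YopM–β-lactamase for every compound, calculating inhibition from density-corrected nitrocefin absorbance as 1 − (A_compound − A_null)/(A_vehicle − A_null). Reproducible effects exceeding replicate noise will advance to counterscreens and gels, whatever the reporter shows. Because evidence for the threshold is limited, we will first calibrate both readouts against gels, including a known partial inhibitor.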